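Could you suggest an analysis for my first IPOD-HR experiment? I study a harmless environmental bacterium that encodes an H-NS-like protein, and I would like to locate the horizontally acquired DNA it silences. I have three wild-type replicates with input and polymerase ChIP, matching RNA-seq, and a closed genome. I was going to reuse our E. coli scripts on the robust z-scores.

Search for sustained depletion as well as sustained enrichment, and report them separately. Silencer complexes do not always collect at the interphase. H-NS domains are positive in E. coli, yet in Vibrio cholerae, AT-rich acquired regions overlapping H-NS binding are often negative, and positive domains favor GC-richer metabolic genes. Your scripts could therefore return convincing domains while missing your targets.

Start with tracks smoothed over 256 and 512 bp. Seed where the 512 bp track's median across at least 1,024 bp exceeds the other track's 90th percentile. Extend while the median stays above that cutoff, stopping at zero crossings. Then negate the scores and repeat with fresh thresholds.

Accept a negative domain only if it is depleted against input before polymerase subtraction, since that correction can produce dips at active genes. All calls need low expression, replicate support and adequate unique input coverage.

Before any composition filter, test each class for AT content and mobile elements using length-preserving permutations, and inspect any known silenced island. Your protein's sign must be established locally, and confirming its targets will take binding or deletion data.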